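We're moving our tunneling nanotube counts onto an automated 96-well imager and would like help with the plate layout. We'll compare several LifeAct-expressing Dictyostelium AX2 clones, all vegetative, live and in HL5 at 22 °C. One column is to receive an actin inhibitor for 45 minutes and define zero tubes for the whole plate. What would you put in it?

Actin inhibitors push tube counts in opposite directions in these cells. Latrunculin B at 10 µM reversibly raises them over tenfold, whereas 50 µM cytochalasin D leaves none detectable. Your zero column therefore needs cytochalasin D. Pilot each clone with vehicle, each drug and both, matching DMSO and scoring live brightfield images. The double-drug wells matter most, since vehicle is already near zero. Good health at this dose isn't a given, so wash out and watch shape and movement. Adopt the column if tubes disappear and cells recover; otherwise change the dose or inhibitor.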